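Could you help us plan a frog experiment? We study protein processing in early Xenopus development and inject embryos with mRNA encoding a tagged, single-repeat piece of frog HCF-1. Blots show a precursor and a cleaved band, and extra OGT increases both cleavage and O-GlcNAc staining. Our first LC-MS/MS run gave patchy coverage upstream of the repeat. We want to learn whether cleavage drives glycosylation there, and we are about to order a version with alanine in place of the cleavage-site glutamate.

Change the order so that your main uncleavable construct is a docking mutant. In the human repeat, the cleavage-site glutamate weakens binding to OGT carrying UDP-GlcNAc. Replacing it creates a tighter, uncleavable site and lowers upstream glycosylation, probably by holding the enzyme there. Your alanine mutant could therefore suggest a role for cleavage where none exists.

1. Align the frog and human repeats. Change the threonines corresponding to positions 17, 19, 21 and 22 to alanine, leaving glutamate 10 intact.

2. Order a complete repeat deletion as confirmation. Keep your glutamate mutant only to look for trapping.

3. Fix coverage before ordering anything. If the upstream region lacks usable tryptic peptides, introduce the same lysines into every construct, then verify that they change neither cleavage nor overall glycosylation.

4. Confirm by blot that the mutants stay uncut. Compare their OGT binding with UDP-GlcNAc present, because using UDP or no cofactor hides the tighter binding.

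5. Test whether the frog upstream region binds OGT by itself, as the human one does. If its glycosylation relies on docking at the repeat, these constructs cannot isolate the effect of cleavage.

6. Run wild-type precursor, wild-type product and each mutant as separate LC-MS/MS samples. For the same upstream peptide, divide each glycoform's signal by the sum of all forms, including the unmodified one.

7. Read the distributions together. Agreement among precursor, product, docking mutant and deletion argues that cleavage contributes little. A decrease only in the glutamate mutant is a mutation artifact. A change in both the docking mutant and deletion could mean lost cleavage or lost recruitment.

The support for trapping is thin and comes from overexpressed human fragments and binding in vitro. Treat it as something to test in frogs, and judge any decrease against the variation among independent clutches.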